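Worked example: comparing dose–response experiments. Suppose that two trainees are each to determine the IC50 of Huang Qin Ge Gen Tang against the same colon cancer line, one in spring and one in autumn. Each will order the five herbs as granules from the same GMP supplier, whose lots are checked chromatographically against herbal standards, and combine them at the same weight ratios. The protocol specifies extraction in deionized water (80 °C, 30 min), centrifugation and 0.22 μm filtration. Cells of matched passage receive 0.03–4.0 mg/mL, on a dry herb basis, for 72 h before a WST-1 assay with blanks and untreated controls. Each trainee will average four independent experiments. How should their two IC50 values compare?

An IC50 protocol assumes that a stated concentration means the same material each time. That comes easily with a pure compound, so I first wonder whether it holds for five herbs ordered months apart. Harvest, processing and storage can all change raw plants considerably. These granules, however, are manufactured extracts from one GMP supplier, checked chromatographically and combined in fixed ratios. The hot water step mostly redissolves material that has already been extracted, and both trainees remove insoluble matter in the same way. Fingerprinting doesn't guarantee identical potency, but a clear discrepancy would need the active constituents to differ by roughly twofold or more. I would expect much smaller differences under these controls.

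I also consider that WST-1 relies on cells being the only important source of dye reduction. Scutellaria flavonoids are reducing agents, and the extract is coloured, so high doses could add absorbance. Blanks containing extract at each dose account for most of that. Any remainder should be similar for both trainees, so it would affect the absolute IC50 more than their agreement.

With matched passages, equal exposure times and four experiments each, I expect the two IC50 values to agree within ordinary assay variation, roughly within twofold and quite possibly closer. I have no reason to predict that spring or autumn will give the higher value. I would compare the mean log IC50 values with their confidence intervals, and investigate the lots only if a larger, reproducible gap appeared.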